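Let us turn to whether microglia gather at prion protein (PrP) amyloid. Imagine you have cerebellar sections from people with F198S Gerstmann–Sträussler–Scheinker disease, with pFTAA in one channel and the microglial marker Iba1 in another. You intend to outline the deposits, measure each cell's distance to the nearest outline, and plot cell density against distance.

Every distance depends on outlining the right object. Here pFTAA can miss the PrP core entirely and light a rim, so you might really be plotting proximity to amyloid-β. Draw your outlines from thioflavin S, imaged together with Iba1. Confirm the cores with a mid-region PrP antibody on a neighbouring section, and use an amyloid-β stain to exclude rims, which thioflavin also binds. Only then measure distances. The rim's identity is probable rather than proven, and patients may differ, so check each by double labelling.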